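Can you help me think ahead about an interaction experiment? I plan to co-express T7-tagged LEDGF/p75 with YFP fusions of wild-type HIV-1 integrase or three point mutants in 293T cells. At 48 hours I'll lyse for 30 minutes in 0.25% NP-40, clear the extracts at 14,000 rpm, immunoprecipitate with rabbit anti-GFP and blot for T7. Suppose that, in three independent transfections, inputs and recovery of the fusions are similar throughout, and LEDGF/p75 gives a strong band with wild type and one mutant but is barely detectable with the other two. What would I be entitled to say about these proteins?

Let's first ask whether LEDGF/p75 could be sticking to YFP, the antibody or the beads. All four samples contain the same tag and reagents, with similar amounts of recovered fusion, yet two bring down almost nothing. Those lanes put a low ceiling on background, far below what we'd need to explain the strong bands. A YFP-only lane is a tidy addition, but is unlikely to change our reading.

Next, we might worry that mild lysis leaves chromatin-bound complexes in the pellet. Some will probably be lost, but with similar inputs from the cleared extracts, both partners were available in every sample. Unequal extraction is therefore a poor explanation for a nearly all-or-none difference.

We can say that wild-type integrase associates with LEDGF/p75 in these extracts, that one mutant retains the association, and that the other two mutations strongly impair it. We can't say that binding is abolished, or that the positive mutant has exactly wild-type affinity. Nor have we shown that the two residues touch LEDGF/p75, since altered folding or multimerisation could give the same loss. That further claim would need binding and folding measurements on purified proteins, ideally with structural evidence.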